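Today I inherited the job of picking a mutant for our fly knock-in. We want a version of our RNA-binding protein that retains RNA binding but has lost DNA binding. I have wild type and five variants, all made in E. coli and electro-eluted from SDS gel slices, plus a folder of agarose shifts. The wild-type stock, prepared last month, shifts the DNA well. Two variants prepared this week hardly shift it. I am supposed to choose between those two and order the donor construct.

I should hold the order and retest fresh wild type and variants with and without RNase. E. coli RNA can travel with a protein through SDS and electro-elution and hide its DNA binding. It can also decay in the refrigerator within a week or two, so our older wild type might simply be carrying less. I could spend months making a fly with no real defect.

First I'll prepare everything together and see what came along. Three 500 ng samples of each protein get buffer, 2 units of DNase I, or 0.5 units of RNase A plus 20 units of T1. After 30 minutes at 37°C, stained 1% agarose will show which enzyme removes which band.

Next I'll digest part of each stock with the smallest RNase dose that works and mock-incubate a matching part. DNase stays out, as it would eat my probe. I also need protein that has never seen RNase for checking RNA binding.

A precipitated or incompletely cleaned variant would look exactly like the mutant I want. So I must find the protein in the supernatant after spinning, see no RNA on a gel, and get an A260/280 around 0.5–0.7 after clearing the fragments. Otherwise I'll try anion exchange or 4–8 M urea washes on a column followed by refolding. Neither has been validated for DNA binding, so wild type goes through the same process.

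Then I'll run paired titrations, initially 0.1–0.8 µg protein against 10–15 ng linear DNA for 30 minutes at 37°C. Controls are DNA alone, DNA with each carried-over RNase amount, and both protein portions without probe. Real binding depletes free probe and gives a band that none of those controls explains.

I'll shortlist a variant only if it still fails when soluble and RNA-free, while wild type succeeds. It will still need a folding check, because RNase cannot repair misfolding.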